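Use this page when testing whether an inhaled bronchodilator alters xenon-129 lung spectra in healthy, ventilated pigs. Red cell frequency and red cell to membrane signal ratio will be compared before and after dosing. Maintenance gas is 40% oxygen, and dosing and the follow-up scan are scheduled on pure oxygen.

1. Take both scans on the same oxygen fraction. In pigs, going from 40% to 100% lowers the red cell shift about 2 ppm and raises the ratio about a fifth, which could pass for a drug effect.

2. Verify with arterial oxygen pressure, because saturation stays full at both settings.

3. Before drug or contrast, run 40%, 100%, 40% to check that the change reverses.

4. Base any calibration on your pigs' oxygen pressures, since human blood shifts the opposite way. Judge the drug only from oxygen-matched pairs.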